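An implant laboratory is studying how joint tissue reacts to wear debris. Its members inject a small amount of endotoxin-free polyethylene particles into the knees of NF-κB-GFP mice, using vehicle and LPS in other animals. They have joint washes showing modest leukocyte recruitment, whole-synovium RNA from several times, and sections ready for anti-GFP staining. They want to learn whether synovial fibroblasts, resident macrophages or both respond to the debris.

Consider how a stained cell comes about. NF-κB drives reporter transcription, GFP accumulates, and antibody signal must then exceed background. In a simple model, the added signal is kA, where A is activation and k is the combined gain of reporter and stain. A cell is visible only if kA exceeds a threshold T.

A bright LPS control establishes that a large A passes T. It says nothing about a small A. Meanwhile, many weakly activated cells can together release enough chemokine to recruit leukocytes. An inflamed tissue can therefore be blank in every cell type. This can happen with carbon in the lung, although sensitivity is an unproven explanation and joints may differ. Staining alongside the following measurements will check it here.

The deciding readout should bypass T, which leads to qPCR of the cells' own target genes. Since whole-tissue RNA mixes all sources, the cells must first be separated.

1. Locate the transcriptional peak using the synovial RNA, and sample earlier as well.
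2. Collect at least four independent preparations per time for debris, vehicle and LPS. A pool of joints counts once.
3. Sort fibroblasts and macrophages and verify purity. Exclude neutrophils, whose transcripts could imitate macrophage activation.
4. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.
5. Because product roughly doubles each cycle, starting RNA is proportional to 2^(−Ct). Correct for input with ΔCt = target Ct − mean Ct of Actb and Hprt, giving abundance 2^(−ΔCt).
6. Divide by the same population's vehicle abundance to remove baseline differences. This gives induction, 2^(−ΔΔCt).
7. Accept reproducible rises in several targets as a response, regardless of GFP. Flat time courses with intact LPS induction mean no detectable response.

If neither fraction explains the whole-tissue signal, look for a missing population. Attributing the response to NF-κB itself requires direct evidence, such as DNA binding.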